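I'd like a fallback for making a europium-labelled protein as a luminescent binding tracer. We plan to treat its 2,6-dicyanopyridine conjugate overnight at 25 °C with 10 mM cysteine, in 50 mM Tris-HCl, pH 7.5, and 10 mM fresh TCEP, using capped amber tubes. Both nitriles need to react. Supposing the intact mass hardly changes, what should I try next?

Most people would blame oxidised cysteine, but with that much fresh TCEP in a capped tube it is an unlikely culprit.

I would look at what the plan assumes about speed. It uses conditions typical of a reaction family for one particular pair of charged partners. Charge can make such a pair behave unlike its relatives, and can make the ions in the buffer matter.

Here cysteine, with its carboxylate, has to add twice at a protein surface with no added salt. Repulsion may hinder it, although that explanation hasn't been tested. An unchanged mass is what I would expect, and it could lead you to discard a perfectly good conjugate.

This condensation needs salt and concentrated aminothiol together. Adding 300 mM NaCl to your present mixture will probably buy just one addition overnight, because the reaction tends to stop there below 100 mM aminothiol. So raise both before trying a longer incubation. Use 50 µM protein, 0.5 M cysteine and 300 mM NaCl with your Tris and TCEP, adjust to pH 7.5, and allow 30 minutes at 25 °C. Look for a gain of 208 Da over the conjugate, then remove the free cysteine and add europium.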